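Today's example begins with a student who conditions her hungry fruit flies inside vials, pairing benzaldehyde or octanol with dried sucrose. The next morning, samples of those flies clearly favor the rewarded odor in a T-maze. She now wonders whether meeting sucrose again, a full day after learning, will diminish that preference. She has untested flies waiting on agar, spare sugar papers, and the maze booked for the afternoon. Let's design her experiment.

She should offer the sugar in agar vials resembling the ones her flies are waiting in. You might prefer the maze, reasoning that the second meal ought to happen somewhere different from training. But sugar in maze tubes leaves learned approach standing, while sugar in housing-type vials weakens it even after training in vials. Whether the two places match is not what decides the outcome.

You might also want to mark the second meal with a third odor. Leave it out, because an unfamiliar odor shields the original memory.

So, at 24 hours, she gives half her flies five minutes in vials lined with dried sucrose paper, and the rest five minutes with plain paper. All go back onto sugar-free agar until the choice test at 27 hours. Across ten or more reciprocal replicates, she should expect lower scores after sugar, though that would not prove the memory gone.

We don't know what makes the vial special, and only one laboratory supplies the evidence. If she ever changes containers, she should run housing vials beside them.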